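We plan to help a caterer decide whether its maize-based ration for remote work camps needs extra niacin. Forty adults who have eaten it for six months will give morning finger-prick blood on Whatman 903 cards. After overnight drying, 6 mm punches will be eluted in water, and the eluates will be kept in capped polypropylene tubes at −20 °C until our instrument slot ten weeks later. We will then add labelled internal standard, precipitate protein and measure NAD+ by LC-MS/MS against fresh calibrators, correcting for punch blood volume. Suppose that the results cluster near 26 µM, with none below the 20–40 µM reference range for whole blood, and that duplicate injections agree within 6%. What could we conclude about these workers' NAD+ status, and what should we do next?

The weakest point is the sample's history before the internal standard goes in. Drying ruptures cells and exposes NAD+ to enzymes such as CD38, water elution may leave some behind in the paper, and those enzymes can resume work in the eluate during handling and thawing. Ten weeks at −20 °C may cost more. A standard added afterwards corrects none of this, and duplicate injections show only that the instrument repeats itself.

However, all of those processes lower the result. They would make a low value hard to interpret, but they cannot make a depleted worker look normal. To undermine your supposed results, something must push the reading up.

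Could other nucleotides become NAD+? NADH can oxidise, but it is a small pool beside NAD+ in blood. NADP needs only to lose a phosphate, and your tubes will contain blood enzymes that were never deliberately denatured. Whether production or destruction wins cannot be worked out from the protocol.

What has been found experimentally is that production can win, even at −20 °C. Water extracts of plain cards can reach two to three times their initial NAD+ within your storage period, although the precursor is unconfirmed and the effect has been little tested. Assaying a few extracts fresh and again at ten weeks would expose it. Meanwhile, a reading of 26 µM could belong to either a replete worker or a depleted one, and no fixed correction will separate them.

Do not tell the caterer that the ration is adequate. Sample the workers on guanidinium-coated cards, such as DMPK-B, whose extracts appear to resist this rise. Keep the dried cards refrigerated, elute promptly with labelled standard, and confirm a subset against freshly extracted whole blood. Recommend extra niacin if those results are low.

I am confident that the original numbers cannot rule out deficiency, but they do not show that it is present either.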